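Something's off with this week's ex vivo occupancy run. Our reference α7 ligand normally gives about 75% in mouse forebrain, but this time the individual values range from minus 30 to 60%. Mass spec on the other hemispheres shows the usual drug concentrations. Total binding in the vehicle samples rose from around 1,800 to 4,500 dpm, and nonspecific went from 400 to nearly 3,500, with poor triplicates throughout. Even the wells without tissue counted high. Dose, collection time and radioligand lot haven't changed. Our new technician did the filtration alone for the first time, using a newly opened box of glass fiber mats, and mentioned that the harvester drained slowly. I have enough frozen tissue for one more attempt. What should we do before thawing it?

My bet is that the new mats missed their polyethylenimine (PEI) soak, with slow washing adding to the background. High counts without tissue point to radioligand retained on the filters. Ask the technician to walk you through the preparation, and check the box's grade and whether the old mats came pretreated.

Flush the harvester and check the vacuum, trap and seals. Then run radioligand without tissue through new mats, both untreated and soaked in fresh 0.3 to 0.5% PEI for an hour, plus old mats if available. Use three or four rapid, ice-cold washes. If every blank stays high despite fast drainage, check radioligand purity.

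Thaw only once the technician gets nonspecific counts near 400 dpm and tight triplicates with spare control brain. Discard this week's occupancy values.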